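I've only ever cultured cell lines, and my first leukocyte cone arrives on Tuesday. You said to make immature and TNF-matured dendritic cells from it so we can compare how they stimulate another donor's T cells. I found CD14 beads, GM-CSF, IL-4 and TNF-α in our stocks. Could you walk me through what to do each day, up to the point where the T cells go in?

Isolate monocytes on Tuesday, add TNF-α on Sunday, and add T cells the following Tuesday. Beforehand, check that you have Ficoll, columns, a magnet and staining antibodies. Handle the cone as potentially infectious blood.

1. On Tuesday (day 0), drain the cone and dilute to about 70 mL with PBS. Layer over two 15 mL Ficoll cushions and spin at 400 g for 30 minutes at room temperature, brake off. Collect the cloudy PBMC interface, wash at 300 g, then twice at 200 g to remove platelets.

2. Select CD14 cells from about 200 million PBMCs, following the bead instructions with cold buffer. Expect 20 to 30 million, over 90% pure. Freeze spare PBMCs.

3. Plate 3 million monocytes per well of a six-well plate in 3 mL RPMI with 10% heat-inactivated FBS, glutamine, antibiotics, and 50 ng/mL each of GM-CSF and IL-4.

4. On Friday (day 3), add 1.5 mL medium with enough cytokines for the whole well. Unlike cell lines, these won't multiply, and the floating cells are your DCs, so keep them.

5. On Sunday (day 5), collect the cells, wash two or three times in plain RPMI, and replate in fresh complete medium with GM-CSF. Give half the wells IL-4 to remain your immature group, and the other half 20 ng/mL TNF-α without IL-4. The washes matter because IL-4 opposes TNF maturation and leaves the DCs weaker at stimulating T cells. Monday also works, shifting everything by a day.

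6. On Tuesday (day 7), harvest by gentle pipetting with cold PBS, wash twice and count, expecting roughly half your input. Stain for viability, CD14, DC-SIGN, HLA-DR, CD86 and CD83. Both groups should be CD14 low and DC-SIGN positive, with the last three markers higher after TNF. Maturation with TNF alone is often partial, so a spare well given 100 ng/mL LPS on day 6 is a useful positive control.

7. Plate 20,000, 10,000 and 5,000 DCs in triplicate round-bottom 96-well wells, ready for 100,000 T cells each. Leave wells for T cells alone and a CD3/CD28 control.

Arrange the second donor now. Frozen PBMCs are fine, thawed and rested the night before T cell isolation.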